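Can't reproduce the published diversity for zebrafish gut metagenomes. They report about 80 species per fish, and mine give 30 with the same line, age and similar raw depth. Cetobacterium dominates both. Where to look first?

Look first at the classifier, database and abundance cutoff. Kraken2 with a permissive threshold can report far more species than MetaPhlAn or Sylph, including false positives. Run a few of their deposited samples through your pipeline, or yours through their settings. If the counts converge, the gap is analytical.

If it persists, compare bacterial reads after zebrafish removal and deduplication, because similar raw depth can hide very different usable depth. Subsample both to the same count, and sequence deeper or use gut contents if yours fall short.

After that, compare bead beating, diet, fasting and whether they ran blanks. A mock community will test your lysis. Facilities also really differ, so if these checks pass, 30 may well be right for your fish.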